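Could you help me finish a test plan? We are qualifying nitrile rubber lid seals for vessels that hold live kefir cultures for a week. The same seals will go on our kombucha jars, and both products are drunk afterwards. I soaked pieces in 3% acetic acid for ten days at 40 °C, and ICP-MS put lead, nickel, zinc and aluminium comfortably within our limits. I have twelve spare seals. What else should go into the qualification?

Use the spares for a soak in 50% ethanol, the usual dairy simulant. Your data support only acidic, aqueous use. Some elastomers give up far more lead or nickel to ethanol, sometimes over a hundred times more lead, so even a comfortable pass leaves the kefir question open.

Put fresh replicate pieces in polypropylene tubes with 2 mL per cm², counting cut edges. Match your ten days at 40 °C, since lead may not show after one day. Take ethanol blanks through everything and derive a separate quantification limit from them.

Spike the recovered liquid with ruthenium and dilute it tenfold with 3.5% nitric acid. Sonicate at 70 °C for 90 minutes to remove ethanol, restore the volume, and run the ICP-MS, correcting with the ruthenium.

For each metal, compare the higher of the acid and ethanol values with its limit. Your existing data will probably decide zinc and aluminium.

How closely ethanol mimics dairy products for rubber is unsettled, so confirm any costly failure in kefir itself.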